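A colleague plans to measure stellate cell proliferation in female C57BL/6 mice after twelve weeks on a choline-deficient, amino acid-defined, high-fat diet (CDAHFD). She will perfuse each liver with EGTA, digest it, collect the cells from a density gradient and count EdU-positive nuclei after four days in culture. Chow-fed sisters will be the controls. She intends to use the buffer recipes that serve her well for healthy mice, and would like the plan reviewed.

The assay is reasonable, but the buffers need changing. Stellate cells isolated from CDAHFD mice without antibiotics consistently carry bacteria, even with handling that keeps chow preparations clean. That experience comes from males in one facility. It is not established for females, but twelve weeks of feeding is too much to stake on their being different.

She should filter-sterilize the enzyme solution, sterilize the perfusion line and leave the initial EGTA perfusion free of antibiotics. Every later buffer, including those for digestion, washing and the gradient, should contain penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL.

The chow-fed sisters need identical buffers. Whether these drugs affect the cells is unsettled, and treating only one group would confound any difference in EdU labeling. The mixture reduces contamination without guaranteeing sterility, so she should also examine the final suspensions for bacteria and look at the wells daily.

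I recommend going ahead, with the three antibiotics included from her first animal.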